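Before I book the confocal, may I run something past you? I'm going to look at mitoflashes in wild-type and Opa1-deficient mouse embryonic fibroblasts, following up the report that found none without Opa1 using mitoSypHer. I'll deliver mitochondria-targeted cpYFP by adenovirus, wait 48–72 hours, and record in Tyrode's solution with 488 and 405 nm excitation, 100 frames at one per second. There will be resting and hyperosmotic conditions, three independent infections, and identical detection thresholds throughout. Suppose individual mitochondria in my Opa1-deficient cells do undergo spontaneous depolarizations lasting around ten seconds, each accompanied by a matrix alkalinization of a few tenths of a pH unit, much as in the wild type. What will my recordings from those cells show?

You should see flashes in the Opa1-deficient cells, much like those in the wild type. cpYFP is strongly pH-sensitive, with a pKa of roughly 8.5, so a rise of a few tenths from a matrix pH near 7.8 should clearly brighten the 488 nm signal, while 405 nm changes little or dips. Ten-second events give you about ten frames each, which is plenty.

Would fragmentation hide them? Each flash will be confined to one small mitochondrion, but that is well within confocal reach, so analyse individual organelles. The earlier negative report doesn't change my expectation: mitoSypHer also senses pH, and if those alkalinizations occur in your cells, cpYFP will report them.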